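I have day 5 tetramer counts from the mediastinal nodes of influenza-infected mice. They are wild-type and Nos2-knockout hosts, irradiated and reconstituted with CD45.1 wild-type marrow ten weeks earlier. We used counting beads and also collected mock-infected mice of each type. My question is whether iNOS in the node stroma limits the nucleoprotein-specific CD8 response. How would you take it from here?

Counts like yours arise in stages. An inflamed node traps passing lymphocytes, the rare specific ones divide, and their progeny die or leave. The first stage can fail in irradiated Nos2-knockout hosts while working in intact knockouts. You could therefore find fewer specific cells even where a brake on division is missing.

Begin with your mock-infected mice. For each host type, calculate geometric mean cells per infected node divided by geometric mean cells per mock node. Do this for all cells and for tetramer-negative naive lymphocytes. Fit log counts against host, infection and their interaction, and inspect the interaction's confidence interval. Then repeat the experiment with infected and mock unirradiated mice of both genotypes alongside.

If the chimeras enlarge similarly, a tetramer increase shared by knockout hosts and intact knockouts supports suppression by radioresistant cells, which include some leukocytes. If only the knockout hosts have a ratio near one, your question remains open, and percentages will not settle it. The defect is sparsely documented, so let your own ratios decide.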